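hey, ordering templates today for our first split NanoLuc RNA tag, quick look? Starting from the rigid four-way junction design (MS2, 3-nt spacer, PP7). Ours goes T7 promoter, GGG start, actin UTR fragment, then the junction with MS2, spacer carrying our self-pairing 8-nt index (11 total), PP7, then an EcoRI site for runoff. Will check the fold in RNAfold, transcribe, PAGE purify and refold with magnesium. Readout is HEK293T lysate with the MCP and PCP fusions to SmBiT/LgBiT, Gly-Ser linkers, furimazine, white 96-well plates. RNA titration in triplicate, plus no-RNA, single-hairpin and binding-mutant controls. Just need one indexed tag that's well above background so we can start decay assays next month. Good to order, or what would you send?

Most of what could go wrong here is either RNA preparation or tag geometry. The GGG start suits T7, and EcoRI leaves a 5′ overhang suitable for runoff, assuming there is no internal site. The actin fragment could pair with a hairpin, but your fold check should flag that. Lysate nucleases could reduce signal, though probably not abolish it in a prompt reading. Your titration and controls cover spontaneous complementation and excess RNA separating the fusions onto different molecules.

The index position worries me more. SmBiT and LgBiT associate weakly, so light depends on the RNA holding them close together in a workable orientation. A rigid junction helps by fixing that arrangement, which also makes it sensitive to insertions, and you are taking the spacer from three nucleotides to eleven. If the index pairs to extend a helix by four base pairs, it adds roughly 1 nm and 130 degrees of twist, potentially turning one coat protein away from the other. If it forms its own small hairpin, it could change which arms stack. If it is palindromic, it could also dimerise the RNA during magnesium refolding.

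The Gly-Ser linkers might absorb some displacement, but I wouldn't rely on them to reach around the junction. RNAfold cannot settle this, because it could show both hairpins perfectly formed while saying nothing about where they point. Your controls are also all negatives, so a dim result would not distinguish a bad tag from poor lysate.

I would send the order with two changes. First, restore the original 3-nt spacer and move the index outside the junction, upstream of the actin fragment, using a non-palindromic sequence. Second, add the unindexed parent in the same flanks as a positive control. Your current design might still glow, but I am fairly confident that it carries a substantial risk of weak signal, and since you only need one working indexed tag, there is little reason to take it.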